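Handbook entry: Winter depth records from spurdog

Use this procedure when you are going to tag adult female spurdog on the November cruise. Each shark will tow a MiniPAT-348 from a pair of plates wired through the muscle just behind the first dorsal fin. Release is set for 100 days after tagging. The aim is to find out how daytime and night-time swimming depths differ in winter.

1. Use the usual site behind the fin. Wires there can work out, with tags typically shed at around six to seven months, but a 100-day deployment ends well before that.
2. Pass both needles through the muscle at the spacing of the plate holes, avoiding the vertebral column to prevent injury.
3. Draw the wire through and secure the plates over silicone pads, which cushion the skin.
4. Keep the harness just long enough for the tag to clear the fin, as a precaution against tangling.
5. Release the shark with the 100-day program unchanged.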